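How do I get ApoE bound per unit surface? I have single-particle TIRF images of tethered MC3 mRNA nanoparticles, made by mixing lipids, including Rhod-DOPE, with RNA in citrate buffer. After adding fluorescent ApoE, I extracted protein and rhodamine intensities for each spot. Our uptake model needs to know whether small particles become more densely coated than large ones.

Use ApoE/rhodamine^(2/3) as relative coverage. Premixed Rhod-DOPE should track volume, probably because cationic MC3 drags this anionic lipid inside with the RNA during acidic mixing. Plain ApoE/rhodamine would therefore fall as 1/r even with uniform coating, making particles of half the radius look twice as densely covered.

Few formulations have been characterized, so check yours by plotting log rhodamine against log radius from scattering. A slope near 3 justifies the 2/3 power. Better still, remake the particles with labelled PEG-lipid, which reports area, and divide by its signal before ApoE addition.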